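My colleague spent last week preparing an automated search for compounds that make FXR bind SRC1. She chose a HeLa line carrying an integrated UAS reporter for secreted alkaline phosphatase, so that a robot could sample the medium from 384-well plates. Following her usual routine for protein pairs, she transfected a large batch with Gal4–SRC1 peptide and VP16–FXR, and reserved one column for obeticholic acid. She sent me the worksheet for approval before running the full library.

I would hold the library until she has tried adding RXRα. Her routine assumes that two fusion proteins suffice once Gal4 is on the promoter. FXR, however, can depend on extra RXR for coactivator recruitment. Obeticholic acid may produce a small SRC1 signal without it, letting a plate pass inspection while milder agonists go undetected. Changing the reporter enzyme does nothing to remove that risk.

She should split a batch of cells among several amounts of plain RXRα plasmid, from none to somewhat above the amount of VP16–FXR, with filler vector equalizing the DNA. Each portion needs vehicle, obeticholic acid and a weaker agonist such as chenodeoxycholic acid. She should inspect each portion's background and calculate induction against it. The screen should then use the least RXR that reliably reveals the weaker control.

Hits need retesting with empty VP16 plus RXR to exclude signals independent of FXR, and should be described as recruitment with RXR present. The size of any improvement in this format is unknown until she runs that plate.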